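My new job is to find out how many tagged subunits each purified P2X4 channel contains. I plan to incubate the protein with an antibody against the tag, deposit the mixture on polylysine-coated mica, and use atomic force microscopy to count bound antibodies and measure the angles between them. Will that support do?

I remember that P2X4 on polylysine can respond slowly and need a lot of ATP. That matters when a conclusion rests on a rate or a dose. Mine rests on how many antibodies surround each particle, and the channel never has to respond to anything. Firm attachment helps me, because moving complexes would be harder to score.

I will include antibody-only and channel-only samples to recognize each component, and allow for some tags being unoccupied. I am keeping the polylysine and counting as planned.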